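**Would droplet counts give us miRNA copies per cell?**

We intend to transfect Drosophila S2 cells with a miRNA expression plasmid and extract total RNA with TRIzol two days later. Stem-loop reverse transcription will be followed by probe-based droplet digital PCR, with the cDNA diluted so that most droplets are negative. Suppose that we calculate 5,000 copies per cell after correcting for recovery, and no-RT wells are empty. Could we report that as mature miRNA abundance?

**Best answer**

Saturation won't be a problem with most droplets negative.

However, you are counting the products of a conversion, and a counter cannot tell what each product was converted from. If two starting materials feed that step, both are counted, and skipping the step silences both.

Your conversion is reverse transcription, and plasmid carried through TRIzol may feed it alongside the miRNA. The 5,000 could then overstate what the cells make. This interference is known for some stem-loop qPCR assays. I would suspect it in droplets because the first step is shared, but cannot predict its size.

The signal from precursor-encoding DNA mostly depends on reverse transcriptase, probably because it copies DNA as well, so your empty wells would not justify the claim.

Split the RNA before reverse transcription. Give one portion RNase-free DNase I, at 4 units per 5 µg for an hour at 37°C, and mock-treat the other. Heat both at 75°C for 10 minutes with 5 mM EDTA. Take pure plasmid through both treatments to confirm digestion. A ratio of mock to treated counts near one, after normalisation, would suggest little interference. If it is higher, use the digested figure.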